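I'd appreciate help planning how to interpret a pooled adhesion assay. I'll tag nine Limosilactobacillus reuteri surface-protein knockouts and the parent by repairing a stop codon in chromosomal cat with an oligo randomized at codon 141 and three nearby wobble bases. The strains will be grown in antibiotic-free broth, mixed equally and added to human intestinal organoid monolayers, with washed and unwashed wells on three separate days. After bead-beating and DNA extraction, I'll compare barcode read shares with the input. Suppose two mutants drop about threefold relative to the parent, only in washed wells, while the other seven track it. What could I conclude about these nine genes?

Each barcode begins as a few bases in chromosomal cat. Codon 141 can alter the enzyme, so the tag itself might affect recovery. However, Cat is cytoplasmic, and without chloramphenicol its activity should matter little. To explain the result, one residue would have to cut retention threefold while leaving unwashed abundance unchanged. That is implausible, as is a tag precisely cancelling a real defect.

The tagged cells then pass through broth and onto the monolayer. Differences in broth growth are absorbed by the input measurement, while growth or death during incubation would appear in unwashed wells. Bead-beating may leave some cells unbroken, and PCR may favour some tags, but these biases apply to both well types and largely cancel.

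Washing is the step that separates the strains, discarding loose cells and retaining those attached to cells, mucus, exposed substrate or other bacteria. Mixing matters here, because a mutant could be held by coaggregation with competent neighbours. This could conceal a modest contribution, but would not readily create two selective losses.

The supported conclusion is that two knockouts reduce wash-resistant adhesion to these monolayers to about a third of the parental level, implicating those genes in attachment. Complementation would confirm the assignments, although direct binding to a host receptor would remain unproven. The other seven genes are individually dispensable under these pooled conditions, which leaves room for redundancy or roles on other surfaces.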